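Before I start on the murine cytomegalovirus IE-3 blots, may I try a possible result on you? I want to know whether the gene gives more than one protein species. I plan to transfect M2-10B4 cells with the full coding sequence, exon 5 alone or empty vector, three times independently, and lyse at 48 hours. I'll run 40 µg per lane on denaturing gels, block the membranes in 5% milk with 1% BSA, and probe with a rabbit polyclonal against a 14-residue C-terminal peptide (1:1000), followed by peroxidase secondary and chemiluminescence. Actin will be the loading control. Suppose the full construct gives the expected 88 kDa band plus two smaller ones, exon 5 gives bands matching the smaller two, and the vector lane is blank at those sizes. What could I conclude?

My first question is whether the smaller bands belong to IE-3 at all, since an anti-peptide polyclonal can recognise unrelated cellular proteins. Such proteins should also appear in the empty-vector lane, which contains the same amount of lysate from the same cells, and that lane is blank. To rescue this explanation, both constructs would have to induce two host proteins from undetectable levels, and both proteins would have to cross-react. IE-3 is a transcriptional regulator, so induction is conceivable, but that is a lot of coincidence compared with two constructs making products that carry the epitope they encode. I would dismiss it.

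Next I wonder whether the bands are fragments formed after lysis. They do not require breakdown of the 88 kDa protein, because exon 5 gives them without that protein being present. However, a longer exon 5 product could be cut at the same sites, so matching sizes do not distinguish cleavage from internal initiation. Prompt, cold lysis with protease inhibitors makes extensive breakdown in the tube unlikely, and lysing one dish directly in hot SDS buffer would check it cheaply. Processing inside the cell would still count as more than one protein species.

I would conclude that the IE-3 coding sequence gives at least three protein species in transfected M2-10B4 cells. The two smaller ones retain the C-terminal epitope, and exon 5 is sufficient to produce them, so they most likely lack the N-terminal portion of the full protein. Initiation at internal methionines is a good candidate, although shorter transcripts or cleavage remain possible, and mutating the candidate start codons would be my next experiment. Whether the virus makes the same forms is a separate question for a blot of infected cells.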